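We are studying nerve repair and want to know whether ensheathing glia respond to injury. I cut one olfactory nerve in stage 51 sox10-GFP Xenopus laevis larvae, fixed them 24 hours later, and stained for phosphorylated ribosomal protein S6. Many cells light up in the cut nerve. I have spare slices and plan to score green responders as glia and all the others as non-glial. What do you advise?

Co-stain the spare slices for vimentin (1:250, two nights at 4°C), and score phosphorylated S6 in fusiform cells whose processes surround axon bundles. An intact nerve holds roughly 300 of these putative ensheathing cells. Even with anti-GFP, your reporter shows just a few round, mainly surface cells of uncertain identity, so you would classify most responding glia as non-glial. Phosphorylated S6 cannot settle identity, because macrophages and putative fibroblasts respond too. Results vary among labs, so first check both markers on your uncut side.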